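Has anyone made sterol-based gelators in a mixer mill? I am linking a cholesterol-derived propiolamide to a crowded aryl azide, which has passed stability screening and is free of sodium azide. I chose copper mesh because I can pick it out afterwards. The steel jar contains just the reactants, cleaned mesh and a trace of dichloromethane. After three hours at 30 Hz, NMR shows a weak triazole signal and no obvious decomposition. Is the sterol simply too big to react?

Spectra like yours can arise when a slow, hindered coupling is stopped early on poorly activated copper. People reason that the metal needs oxidizing to Cu(I), leave out any reductant, and take the first reading as the limit. The attainable yield may be several times higher.

Try adding sodium ascorbate anyway. For 0.025 mmol of your alkyne, use 5.0 mg ascorbate (1.0 equiv), 1.5 equiv azide and 8 mg mesh per milligram of alkyne. Add roughly 0.23 µL dichloromethane for each milligram of solids, including the copper. Stay at 30 Hz, but book the mill for eight hours. The additive might triple your early yield, and much of the product may still come later.

Integrate against an internal standard at 3, 6 and 8 h, and stop only when conversion flattens. An etched copper surface is encouraging, although how ascorbate activates it remains uncertain.

The precedent is slim and may not extend to sterols, so follow a second jar without ascorbate on the same schedule before blaming the size of your substrate.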